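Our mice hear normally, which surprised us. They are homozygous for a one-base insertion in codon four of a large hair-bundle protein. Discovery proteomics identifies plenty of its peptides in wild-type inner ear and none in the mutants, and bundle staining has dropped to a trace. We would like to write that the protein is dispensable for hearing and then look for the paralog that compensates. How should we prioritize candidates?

Test hearing in a whole-gene deletion before pursuing paralogs. Frameshifts this early can leave some protein, probably through initiation at a downstream in-frame ATG, and a trace might sustain hearing. Discovery proteomics can miss that amount entirely. Allow for up to roughly a tenth of normal, although this guide comes from a single protein and yours may fall outside it.

While making the deletion, measure mutant mRNA by qRT-PCR, work out which domains and epitopes a downstream start would preserve, and see whether a second antibody also labels bundles. Verify that the new allele has no transcript or unexpected rearrangement.

Then do the key experiment by staining wild-type, insertion and deletion cochleae together. Inspect overexposed bundles, and use unsaturated mean intensities to calculate the fraction remaining as (insertion − deletion)/(wild type − deletion). Signal reproducibly above the deletion indicates surviving protein.

If deletion mice also hear normally, dispensability is supported and a paralog search is reasonable. For now, write that hearing is normal in a mutant with strongly reduced expression.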